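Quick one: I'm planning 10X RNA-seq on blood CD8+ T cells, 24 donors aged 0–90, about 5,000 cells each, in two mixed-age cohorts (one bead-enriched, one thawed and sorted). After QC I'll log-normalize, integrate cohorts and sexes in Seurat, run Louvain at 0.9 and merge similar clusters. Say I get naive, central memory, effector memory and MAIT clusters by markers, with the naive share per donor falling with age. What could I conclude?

If this ended in a wrong answer despite clean QC, I'd look first at the clustering. Cells can group by donor or preparation, and Louvain at 0.9 will happily split those groups. To mislead you here, though, those artefacts would have to survive integration and merging, mimic coherent marker programmes and track age within two mixed-age cohorts. That is unlikely for populations as distinct as naive, effector memory and MAIT cells. A donor-specific clonal expansion might form its own small cluster, but it would still be counted as non-naive. Seeing each main cluster populated by many donors from both cohorts would settle it.

Further back is cell recovery, which sequencing QC cannot see because lost cells leave no data. Thawing and sorting can shift subset proportions, and bead enrichment can admit some NK cells. But both methods cover a mix of ages, so this should mainly offset one cohort from the other. It would take a strong, age-dependent loss of naive cells to manufacture the trend, whereas the expected biological fall is tens of percentage points across this age range. Plotting the slope within each cohort is enough.

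The softest step is the boundary between naive and central memory cells, since stem-like memory cells can look naive by RNA. That blurs the exact percentages, but counting such cells as naive in older donors would tend to understate the decline.

You could conclude that you have recovered the major shared blood CD8 subsets and that the naive fraction is lower in older people, consistent with thymic involution and accumulating memory cells. Report it as a cross-sectional association across 24 donors, adjusted for cohort. Because it is a share, it doesn't by itself tell you how much reflects fewer naive cells per millilitre and how much reflects memory expansion.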